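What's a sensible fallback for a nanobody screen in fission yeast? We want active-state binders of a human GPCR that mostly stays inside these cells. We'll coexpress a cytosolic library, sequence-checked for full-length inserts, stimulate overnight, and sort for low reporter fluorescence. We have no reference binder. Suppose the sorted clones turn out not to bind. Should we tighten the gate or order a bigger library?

Best answer: Broken inserts could leave a library short of binders, but your sequencing covers that.

Look instead at selecting for lost function when the target's delivery is inefficient. A binder that stabilizes such a target can put so much more of it in place that total activity rises despite partial blocking. Your retained receptor offers that opportunity, so the clones you want might leave with the bright waste. Neither proposed change would recover them.

In budding yeast, active-state nanobodies can increase angiotensin receptor responses twofold to over tenfold with basal signal unchanged, probably through chaperoning. Adenosine A2A signaling can be inhibited instead. For your host, enhancement is only a suspicion.

Return to the unsorted library and collect both tails separately with agonist. Re-sort the bright pool without agonist, keeping cells at control baseline. Retransform clones from each pool and compare them with an irrelevant nanobody. Start by accepting enhancers at about twofold higher maximal output, then test them against an unrelated receptor and for an agonist-affinity shift.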